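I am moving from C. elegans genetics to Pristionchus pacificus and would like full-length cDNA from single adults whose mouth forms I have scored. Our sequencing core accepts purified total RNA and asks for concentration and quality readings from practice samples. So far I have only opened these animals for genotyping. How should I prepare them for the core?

Bead-mill each intact worm immediately in RLT with 1% beta-mercaptoethanol, with no digestion beforehand, then column-purify. Start with 350 µL, a 5 mm steel bead and two 2-minute runs at 20–30 Hz. The warm detergent and proteinase K step used for genotyping can badly fragment RNA without lowering its concentration, even if you mill afterward. Milling alone should recover about as much, essentially intact. That expectation rests on limited evidence from pooled C. elegans, so first check three pools of about 30 Pristionchus by capillary electrophoresis, aiming for an RNA Quality Number of at least 8.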